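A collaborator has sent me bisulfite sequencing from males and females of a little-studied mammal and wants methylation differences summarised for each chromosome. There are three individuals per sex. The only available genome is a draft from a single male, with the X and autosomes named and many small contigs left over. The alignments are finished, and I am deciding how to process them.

The usual first move is to keep CpGs covered in every sample and group them by chromosome. Here that would throw away my best evidence about whether the labels are right. This male's Y may be scattered through the leftovers or built into a named chromosome, possibly for megabases. The filter would hide most of it, while surviving sites would compare real male reads with mismapped female ones.

I'll start from unfiltered coverage instead, with zeros filled in. After scaling each sample by its autosomal coverage, I'll divide the female mean by the male mean in windows across the genome. Contigs get one value each, though I'll skip those with 40 or fewer CpG cytosines.

Ordinary X should sit around two, and autosomal or pseudoautosomal stretches around one. Anything under roughly 0.3 goes on my possible Y list, whatever its label. I'll check consistency across individuals and request PCR on both sexes to confirm male specificity. Some real Y may escape that rule, so doubtful stretches stay unassigned. Once misplaced blocks are masked, I can filter and summarise methylation.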